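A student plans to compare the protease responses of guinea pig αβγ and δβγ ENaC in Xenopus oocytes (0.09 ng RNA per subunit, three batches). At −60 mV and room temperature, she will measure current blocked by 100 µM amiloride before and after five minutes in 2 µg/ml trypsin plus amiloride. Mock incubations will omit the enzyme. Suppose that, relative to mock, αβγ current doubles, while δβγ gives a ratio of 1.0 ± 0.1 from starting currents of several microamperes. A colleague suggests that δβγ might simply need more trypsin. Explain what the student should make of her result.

The doubling of αβγ current is the key detail, because it shows that the trypsin is active and that the exposure is sufficient to activate ENaC in these oocytes. Five minutes at 2 µg/ml, roughly 85 nM, is a standard treatment that usually brings αβγ close to its full response, and the bath holds a vast excess of enzyme over channels.

For dose to explain the difference, δβγ would have to be cleaved far more slowly. A channel only a few times less sensitive should still show a partial increase, yet the ratio is centred on 1.0 with a spread of only 0.1. Starting currents of several microamperes make such an increase easy to measure, and the mock incubations account for rundown. Even a response at a much higher dose would leave the contrast between the channels intact.

She should conclude that trypsin activates guinea pig αβγ about twofold but does not appreciably activate δβγ under the same conditions. She does not need a higher dose to report that.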